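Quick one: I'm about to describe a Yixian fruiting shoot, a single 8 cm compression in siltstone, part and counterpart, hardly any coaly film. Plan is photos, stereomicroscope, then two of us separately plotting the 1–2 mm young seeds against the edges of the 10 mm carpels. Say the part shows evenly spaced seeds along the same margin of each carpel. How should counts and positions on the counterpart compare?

Part and counterpart are two faces of one split, so the carpel outlines should be mirror images. With so little coaly film, you're mostly reading relief, and a seed that makes a bump on one face should leave a pit on the other. The split could miss an occasional seed, but even spacing in every carpel suggests it has exposed the rows well, and 1–2 mm bodies are easily resolved in siltstone under low-angle light. So expect essentially the same counts and spacing, mirrored and in opposite relief. Flip one plot and the seeds should overlay along the same margin of each carpel, give or take a faint or chipped one.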